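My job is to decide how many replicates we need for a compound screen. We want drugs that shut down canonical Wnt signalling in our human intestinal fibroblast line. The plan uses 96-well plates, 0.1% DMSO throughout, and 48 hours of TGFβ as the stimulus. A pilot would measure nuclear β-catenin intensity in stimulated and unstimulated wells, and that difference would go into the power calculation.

Before calculating anything, I need to know whether something besides the property of interest could open that gap. If an incidental trait pushes a score up, groups rich in it score high however often they are measured. Dopamine transporter brain scans have this trouble: scaling to a template oversizes the target region in small-headed people, so sampling a fixed number of its brightest voxels overstates their binding.

For us, overall protein abundance could do what head size does there. I might power the screen beautifully to find compounds that reduce β-catenin accumulation, then call them inhibitors of a pathway that was never on.

TGFβ can build up β-catenin everywhere in fibroblasts, nuclear and "active" forms included, without inducing canonical transcription. Not every lab sees this, so the pilot must test it. I'll outline nuclei and whole cells, subtract secondary-only backgrounds, and compare per-cell nuclear:cytoplasmic ratios, with AXIN2 expression alongside. APC knockdown, against non-targeting siRNA, should raise the ratio, while TGFβ may lower it slightly. If TGFβ raises neither ratio nor AXIN2, I'll change the stimulus. Only then will I calculate replicates, from the variation between independent experiments in both ratio and AXIN2, since the ratio alone can miss drugs that block transcription.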